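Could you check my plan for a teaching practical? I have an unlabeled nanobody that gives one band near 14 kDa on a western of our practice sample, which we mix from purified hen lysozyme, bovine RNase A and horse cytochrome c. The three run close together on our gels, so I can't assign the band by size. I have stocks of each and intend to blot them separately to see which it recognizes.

Your plan fits this sample. Separate lanes can mislead when similarly sized proteins are natural partners, such as H2A and H2B, which may rebuild a shared epitope on the membrane. Those cases call for paired lanes, followed by overlay and ELISA. Your sample contains three independently folding proteins that are not subunits of a common complex.

Load about 0.5 µg of each separately, with the practice sample as a positive control. Use your existing conditions, verify transfer with Ponceau, and probe, leaving nanobody off a duplicate strip. Assign the target to the protein that reacts specifically.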